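Why would putting more into an assay get less out? Today I read that rapid Nanopore libraries can worsen when extra DNA extract is added to reach the recommended mass. The accompanying elution buffer reportedly inhibits preparation, perhaps because it contains azide. Using less extract is the suggested answer.

I also read about dye tests for surfactants in seawater. Combining the extracts from two cartridges lets negatively charged surfactants conceal positively charged ones, probably by pairing up, so the extracts are best assayed apart. Both attempts to gather more target also gather its antagonist.

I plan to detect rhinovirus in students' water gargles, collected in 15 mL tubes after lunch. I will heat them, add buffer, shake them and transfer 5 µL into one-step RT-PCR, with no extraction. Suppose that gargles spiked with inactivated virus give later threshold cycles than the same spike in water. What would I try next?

My instinct would be to load more, but this is raw material entering a delicate reaction, where extra sample can mean extra suppression. Shaking recombines liquid with food and mucus particles, much as pooling recombines the surfactants. A larger volume would then repeat the Nanopore mistake, and I would undercount colds.

In directly tested saliva, stirred-up particles can cause late or missing viral signals, probably by inhibition, although laboratories do not all see it. Gargles may behave differently, so I need a test. I will keep the volume at 5 µL and split individual spiked gargles after buffering. One half gets shaken at loading, and the other rests for at least five minutes before I sample its supernatant. Earlier amplification from the rested halves would justify switching. I will judge by the viral spike, since even settled saliva can fail with normal RNase P, and extract RNA wherever the spike still fails.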